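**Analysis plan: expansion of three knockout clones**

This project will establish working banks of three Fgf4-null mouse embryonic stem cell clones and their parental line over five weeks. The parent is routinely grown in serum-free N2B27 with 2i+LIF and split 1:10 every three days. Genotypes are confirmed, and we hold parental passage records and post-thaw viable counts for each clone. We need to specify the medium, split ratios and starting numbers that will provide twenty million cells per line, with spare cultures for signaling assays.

**Culture conditions.** From the first day, all mutant clones will grow on fibronectin in 2i+LIF supplemented with 10% fetal bovine serum. PD0325901 will remain at 1 µM, CHIR99021 at 3 µM and LIF at 10 ng/ml. The parental bank can be grown serum-free.

This choice matters most for yield. Copying the parental routine seems reasonable because 2i already inhibits MEK downstream of FGF4. Nevertheless, Fgf4-null cells can suffer a severe loss of proliferation during extended serum-free culture, and good recovery after thawing does not exclude it.

**Growth calculations.** At each passage, we will calculate fold expansion, F, as cells harvested divided by cells seeded. Doubling time over an interval t is t × ln(2)/ln(F). Each clone will be split no more thinly than 1:F, since serum may not bring it up to the parental rate.

**Bank size.** Using recent counts, we will seed at least N/F^k cells to obtain N cells after k passages. For illustration, twenty million cells in two passages requires 800,000 starting cells if F is 5, against 200,000 if F is 10.

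**Assay cultures.** Serum will be removed at least one day before signaling assays so that it does not obscure the cells' own signals. Close comparisons will include parental cells with matching serum exposure.

**Monitoring.** We will sum log2(F) across passages and plot these cumulative doublings against time for all five weeks. If a clone slows, we will compare sister cultures with and without serum, in all three clones, before declaring it defective.

**Contingency and limits.** Any mutant culture that must stay serum-free will get gentler splits, longer intervals, early banking and a backup in serum, and we will keep that period short. Recombinant FGF4 will not be relied on without testing under MEK inhibition. The slowdown is known from one parental background without reported growth curves, so its size and onset in our clones would have to be measured.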